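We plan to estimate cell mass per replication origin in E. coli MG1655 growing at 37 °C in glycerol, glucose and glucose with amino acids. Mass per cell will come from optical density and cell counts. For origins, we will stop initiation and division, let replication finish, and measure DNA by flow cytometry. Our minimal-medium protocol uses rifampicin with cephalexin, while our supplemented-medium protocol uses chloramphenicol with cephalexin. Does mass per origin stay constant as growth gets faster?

Settle on the drug before collecting the series. MG1655 gives more chromosomes per cell after chloramphenicol than after rifampicin, probably because initiation carries on for longer. The excess can reach about a quarter, which would lower mass per origin by a fifth and pass for an effect of the medium.

1. Grow two or three exponential cultures in each medium. Laboratories differ in what they find with these drugs, so you need your own comparison and cannot borrow a correction factor.
2. Sample for optical density and cell counts before treatment, since the mass must describe growing cells.
3. Split each culture, adding rifampicin at 300 µg/ml to one half and chloramphenicol at 200 µg/ml to the other. Add cephalexin at 36 µg/ml to both to block division. A shared starting culture isolates the effect of the drug.
4. Incubate for at least four hours at 37 °C so that forks can finish. Chloramphenicol samples take longer to get there.
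5. Fix, stain and look for discrete DNA peaks, then confirm by qPCR that the origin-to-terminus ratio is near one. These checks establish completion, but cannot tell you when initiation stopped.
6. Multiply each peak's chromosome number by its fraction of cells, and add the products. Compare these means between halves, since two clean histograms can still give different counts.
7. If the means agree within replicate variation, either drug will serve. Otherwise, choose one that completes runout in all three media, so that the drug does not change along with growth rate.
8. Divide mass per cell by the mean count, and name the drug with the result. Rifampicin is not necessarily nearer the truth, so an absolute mass per origin needs an independent origin count.

For this series, plan on rifampicin with cephalexin in all three media, and adopt it once each passes step 5.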